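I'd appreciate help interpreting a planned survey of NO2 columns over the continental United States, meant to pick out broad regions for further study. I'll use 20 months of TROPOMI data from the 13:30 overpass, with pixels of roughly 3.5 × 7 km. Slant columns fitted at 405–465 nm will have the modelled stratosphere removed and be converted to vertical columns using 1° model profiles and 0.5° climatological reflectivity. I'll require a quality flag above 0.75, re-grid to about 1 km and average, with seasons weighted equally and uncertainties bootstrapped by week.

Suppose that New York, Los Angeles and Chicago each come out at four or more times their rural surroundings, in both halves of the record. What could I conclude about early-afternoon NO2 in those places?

The natural reading is that all three metropolitan areas have persistently much more tropospheric NO2 overhead in the early afternoon than their surroundings do.

The main thing that could undermine this is the conversion from slant to vertical columns. Your profiles and reflectivities are much coarser than a city, so they introduce systematic errors that neither averaging nor a weekly bootstrap will reveal. To overturn the result, though, those errors would have to inflate the urban-to-rural ratio severalfold in three quite different settings. They are typically on the order of tens of percent. Moreover, a 1° profile dilutes the near-surface NO2 of a city, which overstates the instrument's sensitivity there and tends to make the urban column too low. Reflectivity errors can go either way, but are too small to create this contrast. Errors in stratospheric subtraction can shift the small rural baseline, and therefore the exact ratio, but vary too smoothly to produce city-shaped peaks.

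Agreement between the two halves of the record also argues against a brief episode or sampling noise, and each metropolitan area spans many native pixels.

You can conclude that New York, Los Angeles and Chicago are real, persistent regional NO2 hotspots, with columns several times their rural backgrounds at about 13:30 on the mostly clear days that pass your filter. All three are sound choices for further study.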